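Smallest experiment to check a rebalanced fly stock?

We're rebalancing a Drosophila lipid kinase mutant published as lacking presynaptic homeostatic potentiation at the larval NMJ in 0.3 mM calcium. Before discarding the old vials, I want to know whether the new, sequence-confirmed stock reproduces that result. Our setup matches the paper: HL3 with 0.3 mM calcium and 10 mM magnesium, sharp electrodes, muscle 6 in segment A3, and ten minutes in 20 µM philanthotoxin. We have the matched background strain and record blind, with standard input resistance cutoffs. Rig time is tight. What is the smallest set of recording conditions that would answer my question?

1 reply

The tempting shortcut is to record only the new stock, with and without philanthotoxin. Your expected result is that minis shrink, evoked responses shrink proportionally, and quantal content stays flat, so the question is what else could produce that pattern.

Toxin that has degraded or stuck to the tube would not, because the minis would stay large. Rinsing before recording is no great worry either, since enough block persists in this assay and the minis report it directly. You therefore need no separate test of the toxin. Calcium could matter, because some mutants compensate at one concentration and fail at another, but you are checking a claim made at 0.3 mM in matching saline. A calcium series would answer a different question.

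What can imitate the phenotype is a preparation that fails to induce potentiation. An overstretched or damaged larva can show perfectly good receptor block without compensating, whatever its genotype. Only the background strain, handled the same way, shows that compensation works on your rig that week. It needs its own untreated group, as does the mutant, because baseline release may differ between them and published values won't transfer reliably.

Rebalancing could also have shed or introduced a modifier that sequencing the allele would miss. However, recording the new stock already tests whether the phenotype survived. The old stock would help explain a failure, but adds little to a success, so it needs no rig time now.

Run four conditions, namely the new mutant and matched background, each with vehicle or ten minutes of 20 µM philanthotoxin, all at 0.3 mM calcium. About eight to ten NMJs per condition, from at least four larvae, is a reasonable size, with minis and evoked responses taken from each. If minis fall comparably in both genotypes and the increase in quantal content is clear in the background but absent in the mutant, discard the old vials. I'm confident that this ordinary design is sufficient.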